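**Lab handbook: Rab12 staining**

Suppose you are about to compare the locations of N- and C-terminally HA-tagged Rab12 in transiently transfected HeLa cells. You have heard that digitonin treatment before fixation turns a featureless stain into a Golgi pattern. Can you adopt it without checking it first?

Use it, but check your first batch, because labs get differing results. Both constructs look diffuse when fixed directly. Extraction gives Golgi staining, likely by uncovering Rab12 already there.

1. Rinse away medium with buffer (20 mM HEPES, pH 7.2, 110 mM potassium acetate, 2 mM magnesium acetate).
2. Apply 40 µg/mL digitonin in buffer for 5 minutes on ice to open the plasma membrane.
3. Wash before fixing, since fixative traps soluble protein.
4. Compare with directly fixed cells, and keep the protocol if HA overlaps a Golgi marker.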